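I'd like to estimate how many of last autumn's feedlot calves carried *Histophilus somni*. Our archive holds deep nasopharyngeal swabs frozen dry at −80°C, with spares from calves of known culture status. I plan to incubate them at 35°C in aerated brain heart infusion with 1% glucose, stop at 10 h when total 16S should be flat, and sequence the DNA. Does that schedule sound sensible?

Harvest at 14 h instead. Although *H. somni* needs CO₂ and supplements in pure culture, it enriches in this broth from at least some positive swabs, peaking about four hours after total 16S flattens. Ten hours separates positives from negatives fairly well, but waiting typically gives at least triple the coverage.

Your archive's timing could differ, so first enrich three or four positive spares and one negative. Measure *H. somni* copies per mL by specific qPCR at 0, 8, 10, 12, 14 and 16 h, plotting positives separately. Once you see a rise, process the archive at its peak.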